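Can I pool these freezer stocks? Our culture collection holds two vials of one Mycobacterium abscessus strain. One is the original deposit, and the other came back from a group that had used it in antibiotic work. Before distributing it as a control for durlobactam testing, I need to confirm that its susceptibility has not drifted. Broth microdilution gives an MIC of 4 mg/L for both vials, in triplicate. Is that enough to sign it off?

**Best answer:** Keep them separate until you have compared them by agar dilution. Acquired durlobactam resistance, particularly through PonA1 loss, can lift the agar MIC more than sixteenfold while broth moves twofold at most, so matching triplicates cannot clear that vial.

Spot both stocks on Middlebrook 7H10 containing doubling concentrations from 1 to at least 128 mg/L, include drug-free controls, and read after five days. Reject the returned stock if its MIC is reproducibly at least fourfold higher. The evidence covers only one strain background, but this comparison checks yours directly.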